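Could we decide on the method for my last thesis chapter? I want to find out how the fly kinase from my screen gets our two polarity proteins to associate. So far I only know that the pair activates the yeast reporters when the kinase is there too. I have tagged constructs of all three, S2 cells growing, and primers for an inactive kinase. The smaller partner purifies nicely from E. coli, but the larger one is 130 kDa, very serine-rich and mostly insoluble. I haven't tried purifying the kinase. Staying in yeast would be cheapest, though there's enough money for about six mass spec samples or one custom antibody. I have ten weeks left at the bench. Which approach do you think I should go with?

I'd use S2 co-IPs and spend the money on phosphosite mapping, which avoids purifying the difficult proteins. An antibody needs a known site. Yeast alone could leave you undecided, since scaffolding by an inactive kinase may drive the reporters even when phosphorylation also contributes.

1. In weeks 1 to 3, make the inactive kinase and compare co-IPs with active, inactive and no kinase. Binding that is stronger with active kinase and reduced by lambda phosphatase supports phosphorylation, whereas an equal increase with inactive kinase suggests scaffolding.

2. In weeks 4 to 6, if activity matters, submit three active and three inactive samples, pooling both immunoprecipitated partners in each. Book now, and request a second protease for the serine-rich protein.

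3. In weeks 7 to 10, test alanine mutants by co-IP, mutating neighbouring sites together.

If it's only scaffolding, or the co-IP isn't working by week 3, map the binding regions with truncations in yeast instead.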